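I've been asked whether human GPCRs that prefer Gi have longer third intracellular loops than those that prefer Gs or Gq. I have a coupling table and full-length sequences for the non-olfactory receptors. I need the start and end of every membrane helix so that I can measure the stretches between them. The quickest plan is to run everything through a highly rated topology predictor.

One missed helix could have me measuring the wrong loop, and a high rating won't protect me. In at least one pipeline, some predictors with good general benchmark scores miscount about half of a human GPCR set. Labs get different results, even opposite rankings, so before trusting any single tool I'd have to run several here on receptors with well-supported helix counts. Curated annotation or a consensus constrained by experiments is the better starting point. I'll measure loops from Swiss-Prot boundaries and fill the gaps with CCTOP.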